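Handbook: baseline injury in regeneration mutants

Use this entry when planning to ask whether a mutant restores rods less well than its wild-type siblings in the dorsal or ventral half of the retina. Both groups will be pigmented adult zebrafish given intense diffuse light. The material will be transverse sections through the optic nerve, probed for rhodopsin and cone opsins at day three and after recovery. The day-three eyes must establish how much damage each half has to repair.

1. Trace each retina between its margins and bisect the length. This defines the halves, which the ventrally placed nerve does not. In light-lesioned pigmented adults, counts flanking the nerve show only dorsal rod loss, while the central rod lesion lies mostly in the ventral half. Such a baseline would assign repair to the wrong half.

2. Outline rod damage wherever rhodopsin in situ signal is down by 50% or more. Loss is graded, so both genotypes need one fixed threshold.

3. Outline each cone subtype independently, because its pattern differs from that of rods.

4. Express lesion length on each side of the midpoint as a percentage of the half arc. Record this as extent, since it does not count dead cells.

5. Split the same rod outlines at the nerve too, and note whether the worse side changes. The reversal is not established across strains, and this shows whether the divider matters in your line.

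6. Judge each genotype's recovery against its own day-three extents, using midpoint-defined halves at both times.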